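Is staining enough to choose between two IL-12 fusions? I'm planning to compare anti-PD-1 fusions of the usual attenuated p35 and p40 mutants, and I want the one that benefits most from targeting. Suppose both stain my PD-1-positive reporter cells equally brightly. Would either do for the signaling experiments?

Best answer: No, use the p40 fusion. The antibody masks differences in cytokine binding. Without it, the p40 mutant binds cells poorly, while the p35 mutant binds them well, even though the mouse version binds isolated IL-12Rβ2 poorly. On PD-1-positive reporters, targeting makes the p40 mutant far more potent and leaves the p35 mutant essentially unchanged. If you branch out to new mutants, stain without the targeting antibody and try weak cell binders that still signal first. Then let a signaling titration of each targeted fusion against its matched untargeted version decide which you keep.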